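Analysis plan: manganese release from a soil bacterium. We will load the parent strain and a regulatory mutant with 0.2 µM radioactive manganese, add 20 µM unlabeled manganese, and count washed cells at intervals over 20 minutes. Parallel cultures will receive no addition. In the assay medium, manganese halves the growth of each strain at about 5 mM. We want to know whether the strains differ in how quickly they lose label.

An unlabeled chase can slow tracer loss when it approaches a strain's half-inhibitory concentration, because accumulating metal may inhibit the cells and dilute their label. Ours is 250-fold below that concentration for both strains, so we will keep the dose and analyze the curves as usual.

For each culture, we will fit C(t) = C0 × exp(−kt) and calculate the initial net efflux as k × C0. We will compare k and the fraction of label retained between strains, alongside the unchased controls, and report uncertainty across independent cultures.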